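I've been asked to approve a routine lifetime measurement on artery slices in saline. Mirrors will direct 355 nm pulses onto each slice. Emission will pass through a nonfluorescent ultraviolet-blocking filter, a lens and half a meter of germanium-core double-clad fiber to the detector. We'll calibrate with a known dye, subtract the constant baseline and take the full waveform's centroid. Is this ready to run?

There's a potential emitter in the light path, and anything shining in my detection band would count as tissue. I'm reminded of cytometry, where a fluorescent drug can make reporter-negative cells score positive.

When 355 nm light is launched into this fiber's cladding, the launch end gives off an early burst that shortens the calculated lifetime. Tissue light comes one round trip later, so about 1.6 m of fiber allows a gate between them. Half a meter would worry me in that arrangement.

But the glass has to be excited first. Our pulses travel by mirror, and the filter stops scattered ultraviolet before it reaches the fiber. There is no burst to separate. I'll approve the short fiber and the full-waveform calculation as written.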